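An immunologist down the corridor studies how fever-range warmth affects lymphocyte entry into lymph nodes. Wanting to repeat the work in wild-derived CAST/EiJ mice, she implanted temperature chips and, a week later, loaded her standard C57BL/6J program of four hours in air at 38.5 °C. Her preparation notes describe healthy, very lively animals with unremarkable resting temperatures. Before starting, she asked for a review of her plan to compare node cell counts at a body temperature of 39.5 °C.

The program should not run on these mice yet. It fixes the air temperature, and mouse strains can need air about 5 °C apart to reach the same body temperature. Normal resting readings cannot exclude this. Overheating would endanger the animals, and the resulting stress could itself redistribute lymphocytes. Liveliness is a reason for caution, although activity is unproven as a cause of overshoot.

She should find the CAST/EiJ setting by climbing from about 33.5 °C with two or three animals, under limits agreed with her veterinarian. Starting at 37.5 °C leaves too little room.

She should scan the chips at five-minute intervals, relaxing to twenty once they are steady. If temperatures settle too low, she can add 0.5–1 °C and wait for them to settle again. A mouse nearing 40 °C calls for less heat, while one at 40.5 °C or in distress must come out and be cooled. Cell counts become comparable once each animal holds 39–40 °C throughout, and her methods should list the air temperature used for each strain.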